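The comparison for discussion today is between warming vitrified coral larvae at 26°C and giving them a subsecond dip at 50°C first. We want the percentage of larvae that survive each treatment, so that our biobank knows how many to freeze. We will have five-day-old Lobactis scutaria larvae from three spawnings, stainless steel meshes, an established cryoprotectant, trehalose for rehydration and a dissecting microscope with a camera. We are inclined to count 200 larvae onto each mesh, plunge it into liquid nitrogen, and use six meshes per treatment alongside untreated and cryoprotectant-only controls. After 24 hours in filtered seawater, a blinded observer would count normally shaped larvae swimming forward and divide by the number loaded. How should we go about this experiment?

Dividing swimmers by larvae loaded assumes that each larva remains one object for 24 hours. Coral planulae are soft, ciliated bodies with a considerable ability to heal. Ice, osmotic swelling or tearing away from a steel mesh can break them, and the pieces can close their wounds, round up and keep swimming. By the next day, one damaged larva could have become two or three plausible survivors.

Would the scoring catch that? A piece with half the original volume has about 80% of the original length once it regains its shape, which could easily pass as normal. If 60 of 200 larvae survive intact and another 20 each yield two swimming pieces, the count reads 50% although only 30% came through whole. Blinding cannot correct this, and the unfrozen controls would miss breakage caused by freezing. Since the warming methods may break different numbers of larvae, even their ranking could change.

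The 50°C dip might also overheat the larvae, because heat crosses a tenth of a millimeter of tissue in roughly a tenth of a second. But any such injury is part of the treatment being tested, so it belongs in the result. Larvae lost on the mesh are likewise a real loss to the biobank, making the number loaded the right denominator. Differences among spawnings should be manageable with six meshes per treatment, provided each spawning contributes to both and meshes are treated as the replicates.

I would run the comparison with two additions, because I think fragmentation is a credible risk, though I cannot say how common it will be. Photograph each batch just after rehydration and at 24 hours, counting full-sized swimmers separately against a size range set by matched controls. Also place a random sample of intact larvae and pieces from each mesh into individual wells immediately after rehydration, to see whether they split or later pass as normal. Base the number to freeze on intact survivors.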